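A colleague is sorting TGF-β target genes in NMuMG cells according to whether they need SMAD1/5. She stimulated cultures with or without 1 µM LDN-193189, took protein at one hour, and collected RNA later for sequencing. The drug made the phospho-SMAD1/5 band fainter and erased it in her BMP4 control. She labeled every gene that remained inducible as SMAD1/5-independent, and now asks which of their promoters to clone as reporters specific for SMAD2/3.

The gene labels are not yet safe to build reporters on. The fainter band means SMAD1/5 was still signaling, so some supposedly independent genes may be running on what remains. Her BMP4 control shows that the drug is active, but TGF-β-induced phosphorylation partly survives this dose, perhaps because inhibited ACVR1 still presents SMAD1/5 to TGFBR1.

She should repeat the treatment with 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542, alongside unstimulated, vehicle and single-drug controls. A 10 µM SB-431542 sample will show what losing both arms looks like. On normalized one-hour blots, she should compute (inhibited − unstimulated) / (TGF-β alone − unstimulated), then take the lowest dose giving about zero for phospho-SMAD1/5 and close to one for phospho-SMAD2.

Before sequencing again, she should verify that ID1 and ID3 induction collapses and JUNB induction holds, reducing SB-431542 if JUNB falls. Genes that remain fully inducible under that combination are her reporter candidates. Ideally, she would confirm them in cells lacking both SMAD1 and SMAD5.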